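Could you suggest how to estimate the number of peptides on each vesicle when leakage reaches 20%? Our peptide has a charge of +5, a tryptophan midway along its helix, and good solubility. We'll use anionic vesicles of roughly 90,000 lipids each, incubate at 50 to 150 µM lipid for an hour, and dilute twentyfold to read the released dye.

Your assay tells you that something has happened, and your question is how many molecules are present. A lasting record of past events need not track present occupancy, so converting one into the other is risky.

Escaped dye is such a record, as it stays out whatever the peptide does next. This is one proposed reason why the obvious method, fitting equal-leakage doses against lipid, can return partition coefficients up to roughly eight times those from tryptophan. How widely that holds is unknown, but I would suspect too many peptides per vesicle.

Since even a perfect line gives only apparent binding, count by subtracting the free peptide. Reproduce your undiluted incubations without dye, and record stirred emission spectra, exciting at 280 nm. After subtracting vesicle blanks, fit two log-normal components. One has the position and width of peptide in buffer, near 355 nm, and its amplitude against a known standard gives the free concentration. Let the other vary, expecting 330–335 nm if the tryptophan is buried. Your count is 90,000 × (total − free peptide)/lipid. Bracket the 20% dose at each lipid level and interpolate, because the coefficient can change, and reverse its trend, with either concentration.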